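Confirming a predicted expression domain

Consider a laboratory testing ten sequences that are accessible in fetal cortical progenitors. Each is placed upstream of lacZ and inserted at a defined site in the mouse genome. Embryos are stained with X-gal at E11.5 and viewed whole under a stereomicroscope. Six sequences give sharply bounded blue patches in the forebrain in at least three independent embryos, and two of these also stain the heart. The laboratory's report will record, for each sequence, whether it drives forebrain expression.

Score the forebrain directly from the intact embryos. With targeted integration, the convention is to accept a domain when at least two independent embryos show it, and all six sequences meet that standard. Give the number positive over the number scorable, name whole-mount examination as the method, and list the remaining four as showing no reproducible forebrain staining.

External inspection does become unreliable when a conclusion depends on the liver being inactive. At this age the liver has a strong natural colour and lies immediately below the heart, and these features are the likely reason its stain can be overlooked or credited to its neighbour. A claim such as "active only in heart" therefore calls for sections, prepared without xylene so that the blue product is preserved.

The report in this example concerns the forebrain alone. That tissue is pale, plainly visible and far from the liver, and there is no evidence that it needs routine sectioning. Undetected liver activity in the two heart-staining constructs would change none of the ten entries.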